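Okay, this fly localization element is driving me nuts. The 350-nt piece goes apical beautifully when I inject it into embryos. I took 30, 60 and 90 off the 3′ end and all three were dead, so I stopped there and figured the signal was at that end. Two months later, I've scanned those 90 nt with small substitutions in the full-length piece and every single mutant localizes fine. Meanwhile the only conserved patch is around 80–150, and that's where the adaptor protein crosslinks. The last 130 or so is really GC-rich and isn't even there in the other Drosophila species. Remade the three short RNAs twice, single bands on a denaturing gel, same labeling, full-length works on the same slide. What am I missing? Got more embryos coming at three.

Your truncations are probably misfolding, and the real signal is at 80–150. All three cuts, ending at 320, 290 and 260, fall inside the GC-rich tail, which starts around 220. If that tail normally pairs with itself, cutting partway through leaves sticky, unpartnered sequence that can invade the signal. Small substitutions would leave the tail's fold largely intact, which explains your scan.

So cut more. Make 1–220, removing the whole tail, and I'd bet it localizes.

For three o'clock:

- If you have time to transcribe, make templates by PCR with the promoter on the forward primer. Try 1–220 and roughly 50–190, adjusting the ends to avoid predicted stems. If you have no suitable primers, look for a restriction site near 200–220 and make a runoff transcript.
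- If you only have existing RNA, heat a dead truncation to 90 °C for two minutes without magnesium, snap cool it and add injection buffer. Rescue supports misfolding, but failure tells you little, since the wrong fold may be the stable one.
- If you have an antisense oligo covering about 220–260, try annealing it to the 260-nt RNA. A DNA oligo may trigger RNase H cleavage in the embryo, so order 2′-O-methyl for a clean masking test.

Inject full-length and one untreated dead RNA alongside, at your usual concentration, and score about 20 embryos each.

While you wait, fold the full-length, the three truncations and 1–220 in RNAfold. Look for leftover tail pairing with 80–150 only in the dead ones. If 1–220 works, mutating that leftover stretch in a dead truncation should rescue it and establish the mechanism.

If 1–220 is dead too, the tail may supply redundant contacts or protect the RNA from degradation. Replace it with an unrelated stable hairpin to test protection, and try the naturally tailless element from another species. Either way, aim your next substitutions at 80–150 in the full-length piece.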